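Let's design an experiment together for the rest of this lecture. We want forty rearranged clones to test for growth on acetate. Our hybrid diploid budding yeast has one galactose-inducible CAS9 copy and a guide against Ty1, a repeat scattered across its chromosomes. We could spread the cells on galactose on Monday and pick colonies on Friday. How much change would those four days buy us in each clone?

They would buy about three alterations, counting rearrangements and losses of one parent's version of a region. You get much the same in a few hours. In this yeast system, only about one cell in a thousand survives on galactose plates, and most survivors have lost CAS9. You cannot tell how long they were being cut, so you cannot calculate a rate from them either. After a short pulse, however, most cells live. So on Monday we will give our culture 2 or 4 hours in liquid 2% galactose and then plate it on glucose.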